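A hasty reader takes all the gasdermin D signal near 30 kDa on a blot for the fragment that punctures membranes. In macrophage-like cells infected with mycobacteria, that region can hold two fragments, only one of which matches the active form. Adding them together exaggerates activation.

A similar mistake inflates DNA mismatch repair, when it is scored by cutting at a restored restriction site. The restriction enzyme can nick an unrepaired site, and a repair nuclease can nick the opposite strand nearby, giving the expected fragments without repair. Both assays award one process the credit for everything of a certain size.

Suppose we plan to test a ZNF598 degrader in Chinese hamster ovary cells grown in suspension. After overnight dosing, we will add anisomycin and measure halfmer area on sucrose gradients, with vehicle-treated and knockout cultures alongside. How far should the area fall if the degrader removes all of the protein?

The shoulder is our size window, and a 40S subunit stranded by splitting is the expected occupant. The uninvited one may be an initiation complex, though this is unsettled. In human neuroblastoma cells, anisomycin-induced halfmers remain after ZNF598 deletion. We should suspect that the hamster shoulders will also remain, making complete degradation look like failure. Background subtraction helps the repair assay, but here it could leave almost nothing to measure.

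Check the hamster knockout for halfmers, and report them on their own. Build the score from polysomes, 60S and 80S, because in the human cells ZNF598 loss limits the fall in polysomes and the rise in both lighter peaks. Run every culture with and without anisomycin, beginning near 500 nM, and compare changes in each region's share of ribosomal absorbance. Wherever vehicle and knockout separate clearly, complete degradation should approach the knockout's response.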